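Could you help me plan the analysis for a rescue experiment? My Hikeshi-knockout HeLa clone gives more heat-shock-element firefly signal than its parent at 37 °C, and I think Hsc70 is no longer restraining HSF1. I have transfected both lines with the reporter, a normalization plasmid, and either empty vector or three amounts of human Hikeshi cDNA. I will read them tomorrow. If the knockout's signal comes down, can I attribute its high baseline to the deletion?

Yes, an ordinary rescue comparison will answer that. These assays become misleading when someone supplies extra untargeted Hsc70 to cells that still lack its import carrier. That chaperone stays largely outside the nucleus and can push luminescence upward, possibly by preserving luciferase. Your plasmid encodes Hikeshi itself, so you are reopening the route for the cells' own Hsc70 without creating a cytoplasmic surplus.

Go ahead as you intended.

1. Subtract background and divide each firefly reading by its normalization reading.
2. Express every condition relative to parental cells given empty vector.
3. Confirm Hikeshi expression by immunoblot.
4. Repeat on separate days, and compare each dose with the empty-vector knockout, treating independent transfections as replicates.

A decline toward the parental level supports the conclusion that losing Hikeshi caused the elevated reporter activity. Routine qPCR of HSPA1A or HSPH1 would extend that conclusion to endogenous genes. You do not need to engineer any chaperone constructs for this claim, although showing that Hsc70 mediates the effect would be a separate experiment.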